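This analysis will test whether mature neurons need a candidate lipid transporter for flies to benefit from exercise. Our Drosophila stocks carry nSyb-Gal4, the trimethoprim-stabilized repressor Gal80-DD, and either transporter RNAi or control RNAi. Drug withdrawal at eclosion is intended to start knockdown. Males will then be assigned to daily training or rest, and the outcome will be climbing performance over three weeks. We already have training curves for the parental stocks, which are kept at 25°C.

Both crosses will develop at 18°C on 1 mM trimethoprim, moving to plain food at 25°C upon eclosion. Cooling is required because the drug only partly represses this driver at 25°C, so developmental injury could resemble a failed training response.

Before analyzing exercise effects, we will confirm that day-1 climbing matches controls and that lipid accumulation, the expected cellular defect, is near control levels in larvae and day-1 brains. Normal eclosion or an undetectable reporter will not suffice, since both can miss leak. If either check fails, we will not interpret differences as adult-onset.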